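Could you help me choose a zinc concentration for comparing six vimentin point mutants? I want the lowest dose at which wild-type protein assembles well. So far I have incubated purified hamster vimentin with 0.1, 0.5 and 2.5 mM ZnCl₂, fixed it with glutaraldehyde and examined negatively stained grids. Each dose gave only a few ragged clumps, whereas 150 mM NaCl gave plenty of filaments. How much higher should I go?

Most people would add more zinc and make more grids, but you may already have large bundles, which negative staining tends to miss. Repeat your titration directly on glass slides, mixing 5 µL of 10 µM vimentin with 5 µL of double-strength ZnCl₂. Cover, leave for 15 minutes without drying, and view unwashed by differential interference contrast. Include protein-only and zinc-only slides, and confirm that the fibres contain protein using fluorescently labelled vimentin. Compare your mutants on slides at the lowest dose that reliably gives bundles, keeping grids for NaCl filaments.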